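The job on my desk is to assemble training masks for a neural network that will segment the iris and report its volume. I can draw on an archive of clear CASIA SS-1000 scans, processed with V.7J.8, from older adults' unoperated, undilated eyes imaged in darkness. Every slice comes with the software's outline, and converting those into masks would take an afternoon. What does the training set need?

Those masks would teach my network to truncate the iris. This software misses the root on practically every slice and the pupil margin on about half or more, however clear the image. The resulting iris volumes average 7-10% below expert tracing, although chamber volumes are only about 1% above. Losses differ widely between eyes, so uniform scaling cannot repair them. I will extend every slice's outline to the ciliary body junction and pupil margin, fix the recess and stray surfaces, and recompute the reference volumes. Only corrected masks will go into training and testing.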